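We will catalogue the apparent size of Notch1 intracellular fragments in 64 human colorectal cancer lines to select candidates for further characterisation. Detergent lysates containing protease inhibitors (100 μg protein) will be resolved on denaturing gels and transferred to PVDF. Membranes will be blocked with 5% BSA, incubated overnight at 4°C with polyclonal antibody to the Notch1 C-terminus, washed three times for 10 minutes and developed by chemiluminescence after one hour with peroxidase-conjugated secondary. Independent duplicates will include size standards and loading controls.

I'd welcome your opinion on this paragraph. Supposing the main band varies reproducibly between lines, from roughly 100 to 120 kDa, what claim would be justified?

Following Notch1 from synthesis, I expect furin to cut the roughly 300 kDa precursor, leaving a transmembrane subunit near 120 kDa. Activation then trims this to slightly smaller products. Detergent can recover all of them, although nuclear material may extract less well, and all carry the C-terminus. The main band could therefore be unactivated receptor, while truncations lacking the epitope would be invisible. That limits band assignment, but a size catalogue survives it.

Could the fragments shorten in the tube? With protease inhibitors and cold handling, I doubt degradation would convert most of the protein in the same lines across independent preparations.

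At detection, I wonder about the polyclonal recognising something unrelated. That protein would have to outshine Notch1 within its expected size range. This could happen in a few weakly expressing lines, but is unlikely to explain the panel, and knockdown can wait for the shortlisted candidates.

I think the paragraph suits its purpose. I would claim that the predominant Notch1 C-terminal immunoreactive species differs reproducibly in apparent size between lines, from roughly 100 to 120 kDa, and select candidates accordingly. Whether this reflects cleavage, modification or sequence changes, and whether signalling differs, belongs to the further characterisation.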